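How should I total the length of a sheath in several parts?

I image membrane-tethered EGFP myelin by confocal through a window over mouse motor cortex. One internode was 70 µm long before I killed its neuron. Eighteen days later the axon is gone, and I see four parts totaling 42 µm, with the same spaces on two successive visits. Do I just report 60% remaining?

Best answer: Call 60% a likely minimum. After an axon dies, weakly fluorescent membrane can still span those spaces, and confocal can overlook it on every visit. For a better figure, run the series on a two-photon system at 920 nm, set to reveal faint membrane in axonless sheaths. Check each space slice by slice. Count connected parts as continuous, remove only end shortening and empty gaps exceeding roughly 1.5 µm, and report 100 × current / baseline length. The error's size is unknown, so try this internode and a healthy one on both systems.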